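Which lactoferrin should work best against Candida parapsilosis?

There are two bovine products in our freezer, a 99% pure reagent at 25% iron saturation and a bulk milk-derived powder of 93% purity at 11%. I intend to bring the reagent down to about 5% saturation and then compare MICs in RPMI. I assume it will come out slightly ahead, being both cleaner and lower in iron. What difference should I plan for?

Check both products for fragments before predicting a winner, and give both the same iron treatments. Run 2 μg and 100 μg of each on SDS-PAGE, then verify any smaller species by MALDI-TOF. The heavy lane catches what a normal load misses.

If only the bulk powder is fragment-rich, plan for its MIC to be around 8 to 16 times lower, even against your stripped reagent. Some lactoferrin fragments inhibit yeasts much more strongly than their parent, which counting empty sites ignores. The figure is provisional, as few products have been compared.

Your plate needs each product as supplied, depleted and loaded. To deplete, dialyse for one day in pH 3 citrate and one in water. To load, add two irons per protein as ferric nitrilotriacetate and dialyse. Recheck protein, measure iron by ICP-MS, and test up to 1,024 μg/ml.

Judge source from the two depleted samples, and iron from each product's own trio. Don't dismiss fragments if activity survives dialysis but disappears with iron. They can stay in the bag, and iron loading may hinder further peptide release.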